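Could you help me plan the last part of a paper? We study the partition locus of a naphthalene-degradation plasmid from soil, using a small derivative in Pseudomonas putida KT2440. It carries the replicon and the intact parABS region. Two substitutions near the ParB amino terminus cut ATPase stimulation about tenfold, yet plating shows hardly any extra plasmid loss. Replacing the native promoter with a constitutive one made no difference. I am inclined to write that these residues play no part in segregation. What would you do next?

I would hold that sentence. Both constructs make ParB beside parS, an arrangement that can mask serious impairment whichever promoter drives it. Separating genes from centromere can reveal hundredfold or larger effects in mini-F, although you will need to establish whether your system behaves similarly.

1. Delete parAB and any killing module from your derivative, keeping parS. Express each whole operon from a compatible low-copy vector that replicates in P. putida.
2. Establish the range with empty vector and wild type. Set expression by complete wild-type stabilization, since native amounts may be insufficient.
3. Passage with selection for the expression vector alone, including early samples. With F as the fraction retaining the parS plasmid, loss per generation over n generations is 1 − (Fₙ/F₀)^(1/n).
4. Give mutant-to-wild-type loss ratios and the partition-free ceiling, and plot loss against the fold reduction in stimulation.
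5. Exclude changes in protein abundance, copy number, DNA binding, ParA binding and self-association.

Publish both arrangements. Extra loss in the new one would reveal impairment, but would not predict loss from the natural plasmid.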